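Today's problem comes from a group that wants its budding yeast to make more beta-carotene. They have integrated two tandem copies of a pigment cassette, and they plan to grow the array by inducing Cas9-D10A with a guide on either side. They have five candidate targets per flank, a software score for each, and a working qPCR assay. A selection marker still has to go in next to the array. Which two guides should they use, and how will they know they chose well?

You may be tempted to take the winner from each side. But two strong nicks can give less than the sum of their separate effects, or no expansion at all. Perhaps simultaneous breaks prevent useful repair, though that is unproven. What you want is one strong nick and one gentler nick.

First, rank the guides by measured single-nick expansion, or with a plasmid reporter in which nick-induced recombination restores fluorescence. Software scores predict this poorly.

Next, put a strong target on one flank and a different, moderate one on the other. Start with a partner that has a third to half of the strong guide's solo rate. Keep a replication origin inside the repeated unit, because it helps expansion.

Now finish the construct, marker included, and measure again. Strength depends on position, and that marker could push a target away from the array. Test each guide alone, the pair, and a no-guide control. Don't discard a guide that does almost nothing alone, because it may still multiply its partner's effect.

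Induce at least three cultures of each for about three days, and measure mean copy number by qPCR. Count generations by summing log2(final density / initial density) over the passages. Your rate is final copies minus initial copies, all divided by generations.

Then divide the pair's rate by the sum of the solo rates. That is synergy, and a good pair may reach two or three. Test the interaction by two-way ANOVA, correcting for multiple comparisons.

Try several partners if you can, including a weak one, and choose by absolute gain, since tiny solo rates inflate the ratio. This advice rests on few pairs and arrays, and no best strength ratio is known. If expansion stalls, try weakening one side.

Finally, confirm tandem structure with long reads, and pick clones by pigment yield, which may peak at an intermediate copy number.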